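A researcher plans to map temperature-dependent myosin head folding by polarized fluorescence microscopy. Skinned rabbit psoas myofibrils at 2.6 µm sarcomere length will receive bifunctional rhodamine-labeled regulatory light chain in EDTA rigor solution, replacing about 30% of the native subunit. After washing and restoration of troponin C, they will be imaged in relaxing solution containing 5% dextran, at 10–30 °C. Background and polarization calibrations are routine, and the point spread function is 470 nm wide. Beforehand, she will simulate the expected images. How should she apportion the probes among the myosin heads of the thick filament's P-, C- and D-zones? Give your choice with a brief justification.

The natural starting point is to distribute probes by head count. Each half filament carries about 49 crowns between roughly 80 and 800 nm from the M-line. Depending on the boundaries adopted, about 6 belong to the P-zone, 27 to the C-zone and 16 to the D-zone, giving shares of 12%, 55% and 33%. This assumes that every head exchanges its light chain equally readily.

Dextran and the imaging temperature cannot bias that exchange, because they come afterwards, as does troponin C restoration. Diffusion should not produce much of a gradient in a myofibril only about a micrometre wide. Myosin-binding protein C might shield some light chains, but rigor disrupts the folded arrangement it stabilises, leaving little basis for discounting the C-zone.

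Rigor itself, however, creates two populations. The half sarcomere is 1.3 µm long and psoas thin filaments extend about 1.12 µm, so their tips stop around 180 nm from the M-line. During labeling, C- and D-zone heads are therefore bound to actin, whereas most P-zone heads cannot reach it. Attachment alters neck strain and contact between paired light chains, and with only 30% replacement, any difference in exchange rate can survive as a difference in occupancy.

Blurring would not hide this. Treating 470 nm as a Gaussian full width at half maximum, the bare zone alone lowers central intensity by about 30%, whereas an unlabeled gap reaching the thin filament tips lowers it by about 60%. If the P-zone were poorly labeled, polarization attributed to it would largely come from its neighbors.

She should therefore give C- and D-zone heads equal labeling probability, splitting their probes 27 to 16, and give P-zone heads a separate weight, simulated from zero to somewhat above parity. That weight should then be fixed from the measured, orientation-corrected total intensity profile. The overlap geometry is fairly secure, while the size and direction of any exchange bias remain uncertain.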